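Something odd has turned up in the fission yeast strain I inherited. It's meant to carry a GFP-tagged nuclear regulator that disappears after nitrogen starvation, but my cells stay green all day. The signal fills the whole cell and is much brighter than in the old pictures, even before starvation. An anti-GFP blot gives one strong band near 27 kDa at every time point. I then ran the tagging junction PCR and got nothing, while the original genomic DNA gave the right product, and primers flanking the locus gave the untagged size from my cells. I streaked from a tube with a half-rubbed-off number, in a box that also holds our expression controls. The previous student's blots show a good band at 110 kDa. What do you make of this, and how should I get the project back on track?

You almost certainly streaked one of the expression controls, a strain making free GFP. That explains the 27 kDa band, the bright signal throughout the cell and the lack of response to starvation. Cleavage of the fusion could give a similar band, but your PCRs show that the locus is untagged. A mixed or mislabeled stock is the other possibility, while the old 110 kDa band and original DNA are good evidence that the right strain was made.

I'd stop working with this culture and recover the real one:

- Check the strain records, ask the previous student and look for a backup stock. Streak every plausible tube to single colonies on YES, then replica plate to test the tag's marker. Controls may share that marker, so don't rely on it alone.
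- Run junction and flanking PCRs on four to eight colonies per candidate, with the original DNA as the positive control and your current strain as the negative. You want the junction product and no untagged band.
- Confirm that positives have nuclear fluorescence and the 110 kDa band. Use a TCA extract to limit proteolysis, and expect to need longer exposures than you've been using.
- Repeat a short starvation course. Wash log-phase cells three times in EMM without nitrogen and sample at the previous student's time points. Check auxotrophies first, since supplements can supply nitrogen.

If the tubes are all negative, screen more colonies from the ambiguous one in case it is mixed, and ask anyone who was sent the strain. Failing that, amplify the tag and marker from the original genomic DNA with 300 to 500 bp of flanking sequence on each side, and transform the parental strain. Allow two to three weeks, including checking both junctions and sequencing the fusion.

Once you have a verified clone, freeze two clearly labeled stocks in separate boxes. Mark your data so far as coming from the wrong strain, since they say nothing against the original result.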